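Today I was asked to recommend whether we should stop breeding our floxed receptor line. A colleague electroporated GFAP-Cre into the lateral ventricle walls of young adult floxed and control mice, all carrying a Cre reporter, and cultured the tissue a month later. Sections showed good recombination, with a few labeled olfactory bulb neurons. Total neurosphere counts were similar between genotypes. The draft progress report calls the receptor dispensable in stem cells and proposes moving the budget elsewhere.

I cannot recommend closing the line, because the cells that founded these spheres probably never lost the gene. Adult ventricular electroporation mostly hits the ependymal layer and essentially bypasses the sphere-forming lineage, despite the GFAP promoter. Counts could look identical even if the receptor were essential. The olfactory neurons settle nothing, since the electroporated population makes a few neurons without making spheres.

The evidence for this rests on small groups, so I will check our cultures. I will set a size cutoff, count reporter-positive spheres, list 5-10-cell clusters separately and passage any candidates. Finding none among N spheres would put the labeled fraction below roughly 3/N at 95% confidence, ignoring variation between animals.

The informative experiment is to cross in GFAP-CreERT2 and induce with tamoxifen, remembering that deeper astrocytes will recombine too. I will pilot about three control mice to establish labeled yield, then confirm deletion in mutants and compare labeled sphere formation and passaging between genotypes. For now, we should keep the line and report the receptor's role as untested.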